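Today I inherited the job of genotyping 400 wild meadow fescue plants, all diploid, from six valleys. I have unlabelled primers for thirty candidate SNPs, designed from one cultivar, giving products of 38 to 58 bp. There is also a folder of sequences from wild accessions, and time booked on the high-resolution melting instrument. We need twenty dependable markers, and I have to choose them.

My primers occupy most of each product, so any neighbouring variants in these wild plants will probably lie underneath them. I am tempted to worry only about the 3' ends, since a 5' mismatch still extends and gets overwritten. But it can weaken binding to the original chromosome, and an allele that starts late stays behind. A heterozygote could then pass for the homozygote of the well-matched allele, so good amplification alone cannot qualify a marker.

I will work in this order.

1. I will align the wild sequences and avoid variants at every position of both primers, keeping surplus candidates in reserve.
2. I will melt about 24 plants drawn from all six valleys and examine normalised and derivative plots.
3. I should see one heterozygote shape and at most two homozygote curves, usually 0.6 to 2 °C apart, though these may coincide for A/T or G/C SNPs. A second heterozygote shape is my main warning, particularly if it leans toward a homozygote.
4. I will rerun such plants to rule out loading mistakes, leaving persistent oddities uncalled.
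5. I will sequence about 500 bp centred on the SNP from an odd heterozygote, an ordinary one and a homozygote, then inspect both primer sites. This needs outside primers, because the short product would just give my own primer sequences back.
6. I will discard any assay with a variable primer site. If we cannot spare the marker, I will type it by sequencing, or shift the primer and revalidate.
7. I will replicate the survivors and sequence plants from every curve group, including homozygotes, where total dropout would be invisible. Any new valley gets these checks again.

The evidence on 5' mismatches is slim, and some will be harmless. Comparing my melting calls with the sequences will show whether ours cause errors.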